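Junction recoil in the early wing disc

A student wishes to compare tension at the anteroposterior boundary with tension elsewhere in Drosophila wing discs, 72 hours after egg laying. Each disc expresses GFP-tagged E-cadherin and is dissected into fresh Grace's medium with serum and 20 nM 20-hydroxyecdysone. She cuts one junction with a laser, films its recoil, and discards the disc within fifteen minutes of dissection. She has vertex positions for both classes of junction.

The demands on a medium depend on how long the tissue must live in it. When discs this young are cultured for many hours, growth can fade in low-ecdysone medium, possibly because extracellular adenosine inhibits proliferation. Qualitative experience then favours adding adenosine deaminase at about 8.3 ng/ml before trying hormones.

Here, each measurement is complete within a quarter of an hour and reflects tension already present in the tissue. Sustained growth in culture plays no part. The standard medium is appropriate, and the recordings can be analysed as they stand.

For each cut, measure the distance d between the two vertices. Estimate initial recoil velocity as [d(Δt) − d(0)]/Δt, using the same short interval after ablation throughout. Later frames underestimate this velocity because recoil slows as the junction relaxes. Treat each disc as one replicate, and report the ratio of mean boundary velocity to mean velocity elsewhere, with a confidence interval. Provided that viscous resistance is similar at both locations, faster recoil indicates greater tension.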